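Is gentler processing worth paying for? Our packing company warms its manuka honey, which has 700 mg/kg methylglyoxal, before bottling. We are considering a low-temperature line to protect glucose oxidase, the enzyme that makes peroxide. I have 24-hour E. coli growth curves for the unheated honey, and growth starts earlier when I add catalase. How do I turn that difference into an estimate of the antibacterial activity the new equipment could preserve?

First establish that the difference really is peroxide. Catalase can also shorten the lag caused by methylglyoxal (MGO) alone, so you could buy equipment to protect activity that glucose oxidase never supplied.

Repeat the run alongside artificial honey containing 700 mg/kg MGO, at identical dilutions, with and without catalase. Keep the 24-hour curves, since dilute manuka chiefly delays growth. Define delay as the time to 10% of the untreated maximum blank-corrected OD, minus that time in broth given the same catalase treatment. Exclude wells that never cross.

For each dilution, calculate:

P = honey delay without catalase − honey delay with it

R = MGO delay without catalase − MGO delay with it

Divide P − R and P by the honey's delay without catalase. Those values roughly bracket the share at stake if warming destroyed all peroxide production. If P and R are indistinguishable, these data do not justify the purchase.

The adjustment is unvalidated and assumes that delays add, so measure peroxide production directly in diluted warmed and unheated honey before spending anything.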